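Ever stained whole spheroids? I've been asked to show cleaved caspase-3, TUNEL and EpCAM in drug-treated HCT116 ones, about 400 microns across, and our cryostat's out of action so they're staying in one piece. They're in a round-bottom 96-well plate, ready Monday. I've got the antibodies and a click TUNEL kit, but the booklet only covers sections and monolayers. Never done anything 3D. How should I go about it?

Spheroids that size stain well whole, given longer incubations and clearing. I'd pilot a few first:

- Fix in 4% PFA for one hour, then permeabilize in 0.5% Triton for three hours.
- Do TUNEL first, trying an hour in cold TdT mix, two hours at 37°C, then a one hour click reaction. Skip the kit's proteinase K, which may digest the EpCAM epitope. If TUNEL needs it, check both antibodies with and without digestion, and stain separate spheroids if either suffers.
- Block for two hours, then rock in primaries (around 1:200) for 48 hours at 4°C and secondaries plus DAPI overnight. Give three hour-long washes after each.
- Clear overnight in fructose-glycerol and image by confocal with 0.5 mm spacers.

Include vehicle, no-TdT, no-primary and DNase controls. DNase shows whether labeling reaches the center, while vehicle reveals baseline core death. Use BSA-coated wide-bore tips and leave liquid behind when washing, because treated spheroids crumble.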